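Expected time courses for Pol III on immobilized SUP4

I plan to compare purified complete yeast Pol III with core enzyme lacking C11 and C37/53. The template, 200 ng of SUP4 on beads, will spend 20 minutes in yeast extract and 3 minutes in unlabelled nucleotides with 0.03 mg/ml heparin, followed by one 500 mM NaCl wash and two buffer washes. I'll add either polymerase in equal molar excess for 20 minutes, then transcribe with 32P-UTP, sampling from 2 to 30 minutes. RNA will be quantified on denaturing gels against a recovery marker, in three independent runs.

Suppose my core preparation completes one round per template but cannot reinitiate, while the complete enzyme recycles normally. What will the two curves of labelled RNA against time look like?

The most misleading outcome would be a core curve that keeps climbing despite good marker recovery and agreement between runs. Working backwards, the step those checks cannot see is removal of the extract's own Pol III. Surviving complete enzyme would make the same RNA and could be mistaken for recycling core. Little would be needed: at roughly one round per minute, enzyme retained on 3% of active templates would match the entire core signal by 30 minutes.

The preparation is well suited to preventing this, however. Unlabelled nucleotides let bound polymerase run off the short gene, heparin hinders rebinding, and 500 mM NaCl strips polymerase and TFIIIC while leaving the exceptionally stable TFIIIB-DNA complex. The buffer washes then remove salt and heparin. Carryover is more likely to give a faint background than to dominate, and beads given no added polymerase would measure it.

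Excess core might also sustain synthesis by supplying a fresh molecule after each round. That would matter if the defect only prevented rapid reuse of the same polymerase, but the supposition is one round per template, which excludes it. Finally, core lacking C37/53 reads through terminators more readily, so counting only the normal band could understate its output. Including longer products corrects the height, allowing for their extra labelled uridines, and readthrough would not turn a plateau into a rise.

The core curve should therefore rise in an early burst and flatten at about one transcript per active template. Because polymerase is prebound and SUP4 takes only seconds to transcribe, it will probably be at or near its plateau by the 2-minute sample. The complete enzyme should continue accumulating RNA roughly linearly, perhaps slowing late, and finish severalfold or more above core. It may already be ahead at 2 minutes, and the gap should widen throughout.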